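Choosing the phosphorothioate level for a DNA origami scaffold

In small wireframe DNA origami, a scaffold made with 35% or more α-thio-dNTPs can fold less efficiently and survive serum less well than one made with 20%. Heavy substitution can impair folding before it stops synthesis. Even a 50% mixture yields scaffold, but it may not fold properly. Using as much as PCR tolerates can therefore leave you with worse particles.

Misfolding is a likely reason for the lower survival, although correctly folded but weaker particles may instead be coming apart in low magnesium. Either way, a good PCR yield cannot show that a scaffold will fold or last.

Replace 20% of each of the four dNTPs with its α-thio analogue. Compared with an unmodified scaffold, this can roughly double the intact fraction after ten hours in diluted serum, at little to moderate cost in scaffold yield, although nearly half the particles may still be lost. Using 10% may give little protection. Keep the usual tenfold staple excess, since doubling it does not visibly improve folding at 20% or 35% substitution.

A workable recipe is asymmetric PCR with 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄, 200 µM total dNTPs including the analogues, and 1.25 U AccuStart Taq HiFi per 50 µL. Gel-purify the scaffold and anneal it with staples overnight in TAE with 12 mM MgCl₂.

The benefit holds for a pentagonal bipyramid with a 1616 nt scaffold in PBS with 20% mouse serum, as judged by FRET, which reports only on the labelled sites. Phosphorothioate linkages slow many nucleases and can weaken duplexes, which makes a similar trade-off plausible in other particles. However, 20% isn't established as an exact optimum, and a different design or serum could shift it. For a similar particle that needs protection, start at 20% beside an unmodified control.

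Before scaling up or going higher, compare folding at 0%, 20% and 35% by gel and, if available, atomic force microscopy. Incubate replicates in your serum and in matched nuclease-free buffer for the time you need. Measure the intact band, or use FRET with donor-only controls and a final DNase digestion.

An unmodified scaffold is right in nuclease-free buffer and wherever it already lasts long enough, as it can for a day in detergent-containing cell lysate. Otherwise, use 20%, and go higher only if the more heavily substituted particles both fold well and last longer. If 20% misfolds or falls apart in buffer, try about 15% or adjust the magnesium and annealing. If no level protects enough, try a coating, crosslinking or protected staples.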